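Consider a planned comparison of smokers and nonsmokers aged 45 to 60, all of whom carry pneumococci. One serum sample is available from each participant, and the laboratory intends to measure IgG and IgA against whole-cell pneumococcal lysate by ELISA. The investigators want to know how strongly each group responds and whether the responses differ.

The customary coating is lysate from a mid-log broth culture, and it understates the antibody response of adult carriers. Their serum IgG and IgA generally bind it weakly, while giving stronger signals on the same quantity of biofilm lysate. Standardizing protein concentration cannot correct this, since the amounts of individual antigens remain unmatched.

Both preparations should therefore be used. The gain requires a coating strain that forms good biofilms, so assess the strain by crystal violet staining and add a strong former, such as TIGR4, if it performs poorly.

Collect the twice-washed adherent layer from a 24-hour culture in a polystyrene dish, and harvest a separate broth culture at an optical density of 0.3–0.5. Apply the same detergent lysis to each and measure protein. Coat separate wells overnight at 4°C with 2 µg/mL in PBS, then assay sera at 1:1,000.

A stronger signal does not guarantee that a smoking difference will emerge. Give smokers and nonsmokers identical coatings, and present the comparison for each antibody class on each lysate.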